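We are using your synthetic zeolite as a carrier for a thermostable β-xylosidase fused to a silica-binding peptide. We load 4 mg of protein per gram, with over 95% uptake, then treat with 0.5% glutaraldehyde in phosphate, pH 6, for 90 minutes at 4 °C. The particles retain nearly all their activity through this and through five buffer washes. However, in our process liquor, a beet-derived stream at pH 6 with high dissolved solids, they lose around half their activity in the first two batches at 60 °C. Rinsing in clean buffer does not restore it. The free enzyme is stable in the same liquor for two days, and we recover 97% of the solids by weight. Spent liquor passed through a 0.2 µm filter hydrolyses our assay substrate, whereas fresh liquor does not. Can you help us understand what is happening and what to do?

The active filtrate points to leaching from too little crosslinking. Bare zeolite lacks amines, so glutaraldehyde must link the proteins into a network, and a short, cold treatment at 0.5% forms too few links. Beet solutes can then displace the peptide, which withstands ordinary washes.

We suggest 10% glutaraldehyde, with conditions otherwise unchanged. Enzymes differ, so ideally compare 0.5% to 10% and choose the lowest that preserves activity and stops leaching over several batches at 60 °C. Expect some clumping.

If activity suffers, treat the zeolite with 2% aminopropyltriethoxysilane (APTES) in 95% ethanol for two hours, rinse, and cure at 110 °C for an hour. Activate with 1% glutaraldehyde at pH 7 for an hour, wash, and couple the enzyme overnight. Alternatively, coat loaded particles with 0.1% polyethyleneimine before crosslinking.

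Less likely, the zeolite is shedding enzyme-bearing fines. Spin the filtrate at 100,000 g for an hour: free enzyme stays mostly in solution, whereas fines pellet. If activity pellets, stir more gently or switch to amino-functional silica.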